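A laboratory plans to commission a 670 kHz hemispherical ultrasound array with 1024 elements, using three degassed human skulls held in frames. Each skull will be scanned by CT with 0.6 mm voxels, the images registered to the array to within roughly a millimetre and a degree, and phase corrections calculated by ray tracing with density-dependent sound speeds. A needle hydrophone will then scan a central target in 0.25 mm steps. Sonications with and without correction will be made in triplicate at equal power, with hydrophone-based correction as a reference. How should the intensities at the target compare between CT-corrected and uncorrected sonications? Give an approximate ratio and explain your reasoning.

At 670 kHz, the wavelength in water is about 2.2 mm. Taking sound speeds of 1480 m/s in water and roughly 2500 m/s in skull, each millimetre of bone advances the phase by about 65 degrees. Variations in thickness and density across a skull therefore plausibly produce a phase spread of 1 to 1.3 radians. For approximately Gaussian errors with standard deviation σ, target intensity relative to perfect phasing is exp(−σ²), giving roughly 20–35% without correction.

Misregistration could undermine the correction by assigning each element the wrong patch of bone. A one-degree rotation moves the skull surface about 1.4 mm at an 80 mm radius, so the combined displacement is around 2 mm. However, each element's beam crosses a patch approaching a centimetre wide, and the average thickness of that patch usually changes by only a few tenths of a millimetre over such a shift. The resulting error of roughly 0.2–0.3 radians costs about 5–10% in intensity. Cancelling the benefit would require additional errors approaching a radian, which is unlikely with this alignment.

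Ray tracing also simplifies propagation, and 0.6 mm voxels cannot resolve fine trabecular structure. A central target is favourable, though, because most rays meet the skull near normal incidence, limiting refraction and shear conversion. Total residual errors of roughly 0.6–0.75 radians would leave about 55–70% of the hydrophone-corrected intensity. Absorption and reflection reduce all the transcranial readings similarly and largely cancel in the ratio.

CT correction should therefore give roughly twice the uncorrected target intensity, with about 1.5 to 4 times plausible for individual skulls and the largest gain in the most aberrating one. A doubling corresponds to about 1.4 times the pressure, and the hydrophone-corrected intensity should remain the highest.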